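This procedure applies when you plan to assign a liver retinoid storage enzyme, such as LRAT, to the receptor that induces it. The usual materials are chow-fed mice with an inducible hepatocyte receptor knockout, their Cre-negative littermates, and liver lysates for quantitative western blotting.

1. Confirm that withholding vitamin A lowers the enzyme and refeeding restores it, because this approach is borrowed from brain vessels.
2. Deplete both genotypes, induce and verify deletion, then refeed half. Order matters in mouse accumbens vessels, where RARγ deletion on chow spares much Stra6 despite nearly abolishing its early induction after depletion.
3. Compare refed minus depleted band intensity between genotypes, so that baseline expression is excluded.
4. If knockouts gain clearly less, assign the receptor a role in induction over that refeeding interval.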